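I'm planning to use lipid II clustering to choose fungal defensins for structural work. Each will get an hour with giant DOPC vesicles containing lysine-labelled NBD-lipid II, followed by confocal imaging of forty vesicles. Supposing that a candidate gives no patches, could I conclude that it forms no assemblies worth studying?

Your selection assumes that a decorated molecule behaves like the bare one. Decorations near a contact surface can block one function while everything else looks healthy. The A2A adenosine receptor, given a bulky tag inside the cell, binds antagonist normally but signals poorly, probably because its signalling partner is impeded.

Your dye is on the pentapeptide, so you might discard precisely those candidates that use it. Evidence is limited to one defensin, but this probe can give a wholly false negative, probably through dye interference, even where the lysine seems unimportant.

Unless membrane measurements show that the stem is unused, screen with NBD on the distal end of the isoprenyl tail, at about 0.4 mol%. Before rejecting a candidate, look for assemblies by atomic force microscopy with 1 mol% undyed lipid II, including bilayers without it.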